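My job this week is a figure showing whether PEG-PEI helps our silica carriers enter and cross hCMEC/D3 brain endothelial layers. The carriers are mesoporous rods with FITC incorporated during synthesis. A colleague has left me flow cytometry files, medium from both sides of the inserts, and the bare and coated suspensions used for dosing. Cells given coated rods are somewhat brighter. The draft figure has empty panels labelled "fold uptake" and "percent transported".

Both panels depend on how much light a given mass of rods produces. I might have guessed that a positive coating repels protons and boosts fluorescein. In fact, adsorbed PEG-PEI can lower its emission something like 5- to 20-fold at neutral pH. Support for those figures is narrow, and our polymer loading may behave differently, so I have to measure it.

I will coat a fresh portion of rods and mock-treat another, with identical incubation and washing, keeping the washes to check for escaped FITC. At matched silica concentration and one gain suitable for both, I will find R = (coated − blank)/(bare − blank).

For the transport panel, reading the medium as it stands could badly undercount the coated rods. What matters most is to release the dye and calibrate each formulation against itself:

1. I make one standard series from the bare dosing suspension and another from the coated one, both in our culture medium.
2. I adjust these, the collected samples and medium blanks to 1 M NaOH, then rock them overnight to dissolve the rods.
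3. I read them in one session at roughly 490 nm excitation and 520 nm emission.
4. I calculate (signal − blank)/slope from the appropriate series, multiply by chamber volume and express that mass as a percentage of the dose.
5. I digest my coated and mock-treated portions too. Recovery of R towards 1 would indicate an environmental effect, and incomplete recovery would suggest dye loss.

The legend must say that a low signal beneath the cells may be detached label.

The "fold uptake" panel has to become "cell fluorescence". Even R cannot turn it into an uptake ratio, since the rods meet different pH conditions inside cells. If the coated rods prove dimmer, their brighter cells do argue qualitatively for greater uptake. I will request elemental silicon analysis to confirm that.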